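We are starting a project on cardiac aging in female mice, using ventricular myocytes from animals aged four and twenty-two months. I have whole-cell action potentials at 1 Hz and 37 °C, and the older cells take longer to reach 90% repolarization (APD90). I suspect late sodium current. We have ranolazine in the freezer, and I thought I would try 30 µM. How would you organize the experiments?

Order eleclazine before you use any more old animals. Ranolazine at 30 µM does inhibit late sodium current, but you should expect it to make mouse APD90 longer. This happens even though IKr, the off-target people usually worry about, contributes very little in mice. Some other action is presumably responsible, and it could lead you to reject a correct hypothesis.

1. **Treat both ages with 10 µM eleclazine.** It is more selective and shortens APD90 even in healthy young cells, which points to a role for basal late current. Shortening in old cells therefore does not by itself explain aging. Percentage responses can even be similar in groups whose late currents differ.

2. **Run a pilot.** The supporting evidence is slim and comes from young males at one concentration of each drug. Check the direction in your females, and use your own effect sizes to plan animal numbers.

3. **Measure the current with and without drug.** Hold at −120 mV and pulse to −20 mV for one second at ten-second intervals. Repeat with external sodium replaced by N-methyl-D-glucamine, and subtract that record. Divide the integral between 350 and 800 ms by cell capacitance. This confirms block and shows whether the current grows with age.

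4. **Collect paired action potentials at that same concentration.** Each cell's percentage change is 100 × (drug APD90 − baseline APD90)/baseline APD90. Subtract the duration at 25% repolarization from APD90 to obtain triangulation, since the effect may lie entirely in the tail.

5. **Interleave vehicle recordings of equal length.** These will reveal any drift.

6. **Keep ranolazine as a separate, optional arm.** If it prolongs while eleclazine shortens, and both reduce late current, suspect additional ranolazine targets.

Confine your conclusions to isolated mouse cells at this rate and dose. They will not establish what happens in intact hearts or in older women.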